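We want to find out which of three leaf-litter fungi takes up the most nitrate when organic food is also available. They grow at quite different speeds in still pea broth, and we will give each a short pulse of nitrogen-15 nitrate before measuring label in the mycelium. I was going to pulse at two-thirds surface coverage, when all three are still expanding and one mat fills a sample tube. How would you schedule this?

Pulse each fungus while about half or more of its broth's free amino acids remain, at similar concentrations across species. Mats can keep expanding after these are exhausted, so your schedule could end up ranking responses to starvation. In pilot dishes, filter the broth, precipitate protein, assay amino acids, and divide by the uninoculated concentration. Start sampling near 10% coverage, since half may be gone by 20%, although your fungi and medium need their own calibration. Recheck every labeled dish and pool small mats. Half remaining is not proven harmless, so include an earlier pulse.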